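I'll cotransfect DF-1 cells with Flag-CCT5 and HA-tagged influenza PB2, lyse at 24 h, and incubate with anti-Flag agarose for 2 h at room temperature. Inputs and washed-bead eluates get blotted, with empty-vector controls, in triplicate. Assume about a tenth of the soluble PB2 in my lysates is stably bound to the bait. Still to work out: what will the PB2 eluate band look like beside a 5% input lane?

With 10% of PB2 bound, the eluate band should be about twice as strong as the 5% input, assuming efficient capture and that I load the whole eluate.

Could the tags or overexpression be creating the association? That would matter for a claim about natural infection, but the bound fraction I've assumed already describes these tagged proteins in these lysates. It will come down whatever its origin. Incomplete capture and washing may trim recovery somewhat.

The estimate stands. I expect a clear HA band at roughly 85–90 kDa, about one to two times the input intensity in an unsaturated exposure, with little or nothing in the empty-vector eluate.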